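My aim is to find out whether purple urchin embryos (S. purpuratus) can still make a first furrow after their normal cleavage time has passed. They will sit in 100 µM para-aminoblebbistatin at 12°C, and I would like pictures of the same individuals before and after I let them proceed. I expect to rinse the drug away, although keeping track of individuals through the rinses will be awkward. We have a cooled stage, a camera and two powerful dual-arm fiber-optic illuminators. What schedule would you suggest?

You can skip the rinses that would scramble your embryos. Intense white light starts constriction promptly with the drug left in place.

Vortex the drug rapidly into calcium-free seawater, begin treatment 60 minutes before first cleavage, and cover the culture. Wait for solvent-treated siblings to divide. At 140–160 minutes after fertilization, take your first picture, aim all four guides at the dish with both illuminators at maximum for 5–7 minutes, and image again. Embryos can go on to complete division, but the evidence is qualitative, so don't budget for a particular yield. Score pronounced furrows or division, since even blocked embryos can pinch slightly.

Keep a covered companion dish at the same temperature and watch for lamp heating, because it is unresolved whether heat or drug inactivation causes release.

Your first picture must also leave the arrest intact, and weaker light isn't guaranteed to do so. Compare an aliquot given only that exposure with an equally cool dark one, scoring them together. Take your baseline pictures with settings at which neither escapes.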